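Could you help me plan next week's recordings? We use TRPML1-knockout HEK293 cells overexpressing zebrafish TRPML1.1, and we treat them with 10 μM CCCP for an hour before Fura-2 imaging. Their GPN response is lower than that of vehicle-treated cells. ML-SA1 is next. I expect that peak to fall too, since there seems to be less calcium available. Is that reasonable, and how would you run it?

Yes, a lower peak is the sensible expectation. Reasoning from store size goes wrong when sustained ROS sensitize mammalian TRPML1. There, increased opening can partly drain lysosomes and still enlarge the ML-SA1 response, even with overexpression, so opposing changes suggest tonic activity. Your cells have zebrafish TRPML1.1 in its place. That channel responds to agonists but not oxidants, so no oxidative boost should offset the reduced driving force.

I would run the ordinary comparison:

1. Find an ML-SA1 concentration that gives a clear, submaximal signal in vehicle cells.
2. Prepare matched CCCP and vehicle coverslips, and image them without external calcium, adding 1 mM EGTA.
3. Repeat GPN that day on separate coverslips, so both measurements describe the same culture.
4. Measure each rise above baseline and normalize it to the corresponding vehicle response.

If both responses decline, describe them as consistent with a smaller releasable store. They need not decline equally, because peak height also depends on clearance, and GPN can recruit some ER calcium. These recordings alone won't identify why the store shrank.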